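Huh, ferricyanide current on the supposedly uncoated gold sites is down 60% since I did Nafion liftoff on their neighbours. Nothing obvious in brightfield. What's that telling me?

You probably have a thin Nafion film on those sites. Its fixed negative charge repels ferricyanide, so a layer far too thin for brightfield can cut the current substantially. It can transfer through the liftoff bath or settle as the resist beneath it dissolves. Resist residue is the next candidate, then ordinary organic contamination from the solvents.

First run an unprocessed gold electrode in the same solution to rule out the solution and reference. Then test an affected site with 1 mM hexaammineruthenium(III) in deaerated 0.1 M KCl. Nafion takes up this cation, so a normal or enhanced signal that lingers after transfer to blank electrolyte points to Nafion. A coated neighbour makes a handy positive control. If both probes are suppressed, suspect resist. A normal ruthenium signal with no retention, alongside widely separated ferricyanide peaks, suggests light contamination slowing the kinetics.

To rescue this chip, try fresh liftoff solvent and a water rinse, which may clear resist and loose material. Then cycle only the affected sites in 50 mM sulfuric acid, from about 0 to 1.5 V versus Ag/AgCl at 100 mV/s, for 10 to 20 cycles. Use a chloride-free bridge, since chloride dissolves gold at those potentials. Nafion may survive this, in which case use a short oxygen or argon plasma with the coated sites masked. Avoid long alcohol soaks, which can damage the pads you want. Aim for your original current and peak separation, and recheck a coated site afterwards.

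On the next run, lift off with the chip vertical or face down, pass it through two fresh baths, and never let it dry between them. If you spun the Nafion over thin resist, try 15 to 20 µm resist, since deep wells help separate each pad from the surrounding film as it dries. That may not stop transfer through the bath, so check with ferricyanide on a test chip. Include a control that gets the resist and liftoff but no Nafion, using separate baths, to show which material is responsible. If the problem persists, skip liftoff and dispense Nafion directly onto the chosen sites, spacing permitting.

Until they recover, don't treat these sites as bare controls, since stray Nafion would also suppress anions such as ascorbate and favour cations such as dopamine.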